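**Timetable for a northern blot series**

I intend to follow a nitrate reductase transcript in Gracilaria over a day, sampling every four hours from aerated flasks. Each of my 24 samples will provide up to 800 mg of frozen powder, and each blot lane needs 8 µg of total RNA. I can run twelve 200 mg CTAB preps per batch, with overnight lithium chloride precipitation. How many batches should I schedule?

**Best answer**

Before multiplying, ask whether this material needs such a long procedure. When a method designed for difficult samples is applied to easier ones, its protection adds little, while its waiting and pelleting still consume an unstable product.

That is probably what happens with Gracilaria, where stopping RNases promptly seems to matter more than removing contaminants. Expect a couple of micrograms at best per CTAB prep. You could run eight batches, exhaust your powder and still have underfilled lanes, in which a weak transcript would look absent.

Schedule one column prep per sample instead. Agar-producing reds give about 10 µg that way, some four or more times the CTAB yield, and generally with less degradation. Being full of polysaccharide is no reason to use CTAB, whose strength is mainly with phenolic-rich brown algae.

Vortex 200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Clear it, add an equal volume of ethanol to the supernatant, then bind to silica, wash, elute and treat with DNase. Confirm yield and integrity on three spare portions, then book two batches of twelve, with a third in reserve.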